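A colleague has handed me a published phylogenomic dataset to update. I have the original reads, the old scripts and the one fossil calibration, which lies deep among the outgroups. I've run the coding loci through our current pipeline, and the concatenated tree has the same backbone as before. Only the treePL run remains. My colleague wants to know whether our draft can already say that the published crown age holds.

That fossil is a long way from the node we care about. Time reaches our crown through a ratio, roughly its depth in substitutions divided by the calibrated node's depth. If our pipeline shortens the deep branches enough to cut the denominator by a third, the crown gets about half again as old, with every relationship preserved. So the matching backbone promises nothing about the date. Bootstraps won't settle it either, since sites and genes alike would come from the same processed data.

I should first recover the published age with the old scripts. Next I need the same loci and samples aligned both conventionally and by codon, each under lenient, moderate and strict sample-completeness cutoffs that spare the taxa defining those two nodes. I'll leave the calibration alone and redo branch lengths, smoothing selection and bootstrap dating throughout. Wherever intervals separate, I'll inspect the outgroup alignments and swap one step at a time on shared taxa.

We'll publish the whole spread. With so little precedent, I can't guess its direction. For now, I'll reply that the age may change substantially.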